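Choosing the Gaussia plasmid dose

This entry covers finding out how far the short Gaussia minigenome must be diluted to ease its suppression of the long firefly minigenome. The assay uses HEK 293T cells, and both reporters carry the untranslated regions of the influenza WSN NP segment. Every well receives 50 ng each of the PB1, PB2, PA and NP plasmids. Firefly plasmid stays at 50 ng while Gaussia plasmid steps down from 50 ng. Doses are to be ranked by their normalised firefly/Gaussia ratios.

A ratio shows the balance between two signals, so it indicates recovery when it moves with the suppressed signal. In this assay the two part company when polymerase plasmids are raised without NP: balance improves while raw expression, especially firefly, drops. Here all four support plasmids stay at 50 ng and only a reporter dose changes. Under those conditions the ratio tracks raw firefly, so the usual ranking is right.

1. Prepare the Gaussia dilutions and replace the missing DNA with pUC18, so that each well takes the same total amount.
2. Transfect the reporters individually and as a pair at each dose. The individual wells show what those plasmid amounts yield without competition.
3. Use four wells per condition to average out transfection variation, and measure both luciferases at 24 hours.
4. Divide the pair's firefly/Gaussia ratio by the ratio from the matching individual wells. This accounts for differences in enzyme brightness and plasmid input.
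5. Read a rise towards one as relief of competition, and choose the Gaussia dose whose normalised ratio lies nearest to one.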